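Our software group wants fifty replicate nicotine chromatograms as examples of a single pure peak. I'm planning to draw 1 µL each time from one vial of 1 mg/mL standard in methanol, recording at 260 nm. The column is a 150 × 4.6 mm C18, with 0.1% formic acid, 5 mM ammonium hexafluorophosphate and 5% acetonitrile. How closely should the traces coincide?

One vial guarantees the same sample, but each portion enters as a pulse of foreign solvent in a system whose retention hangs on a small amount of salt. Systems like that can respond irreproducibly to even a very slight pulse. The reason isn't known.

Mine has exactly the conditions under which nicotine can misbehave: 5 mM hexafluorophosphate and 1 µL of methanol. Being below 0.1% of the void volume won't protect me. Allowing for differences between column brands, I should expect warped peaks that don't superimpose. The programmers might then tune their software to ignore real shoulders.

To give them a repeatable shape, I'll make the standard in mobile phase and increase the salt to 20 mM in the aqueous component. My fallback with the existing solutions is 0.5 µL. I'll inspect the first six traces for matching widths and tails, and no shoulders, before collecting the rest.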